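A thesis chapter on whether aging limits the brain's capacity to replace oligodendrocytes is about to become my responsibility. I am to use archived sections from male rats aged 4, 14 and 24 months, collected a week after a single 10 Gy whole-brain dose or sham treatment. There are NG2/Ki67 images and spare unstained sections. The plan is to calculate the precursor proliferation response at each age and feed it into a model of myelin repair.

The model will treat every cell I give it as a precursor, and these images cannot guarantee that. In adult male rats, dividing microglia can label for NG2. Most remain well branched, so sorting by shape will not help. Their numbers climb about eightfold in young adults at this dose and interval, and the rise varies with age. Dividing presumptive precursors increase too, roughly two- to sixfold by region, but an age trend in the pooled counts could be partly microglial.

Before restaining the archive, I will take spare sections from a few sham and irradiated brains at each age and label Ki67, NG2 and Iba1 together. I need single-stain controls and a section without the NG2 primary. I will collect stacks at 0.5 µm steps and call a cell Iba1+ only when that cytoplasm surrounds its Ki67+ nucleus.

The crucial number is c, the Iba1+ fraction of NG2+/Ki67+ cells, measured separately for each group and region. At each age, corrected fold change equals pooled fold change × (1 − c_treated)/(1 − c_sham). If I suppose shares of 0.1 in shams and 0.4 after irradiation, a pooled sixfold rise becomes fourfold. Equal shares would leave the ratio intact while still overstating the densities.

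If c is appreciable, my first attempt will be a recount of Ki67+/NG2+/Iba1− cells. Further sections stained for NG2, Iba1 and PDGFRα will show whether the cells I keep are PDGFRα+ and those I drop are negative. Widespread PDGFRα among the dropped cells would make me reconsider my scoring. I will tabulate both dividing populations per cubic millimeter by age and region.

What would persuade me to trust the old images is a negligible c in sham and irradiated tissue at every age. Then I would use the pooled counts. I will run the pilot stain before fitting anything.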